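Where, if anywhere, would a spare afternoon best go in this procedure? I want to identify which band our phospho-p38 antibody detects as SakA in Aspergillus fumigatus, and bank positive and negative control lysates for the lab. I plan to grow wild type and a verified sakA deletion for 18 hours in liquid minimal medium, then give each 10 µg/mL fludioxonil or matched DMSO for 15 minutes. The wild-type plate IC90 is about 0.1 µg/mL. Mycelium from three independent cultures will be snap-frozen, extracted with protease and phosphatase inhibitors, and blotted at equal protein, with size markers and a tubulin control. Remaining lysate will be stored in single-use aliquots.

Fludioxonil at 10 µg/mL is a hundred times the plate IC90. Growth inhibition on agar translates only loosely to an 18-hour mycelial mass, but that is a generous margin, and the drug acts by driving the very pathway that ends in SakA. Could the dose be too harsh? Fifteen minutes suits a kinase response and leaves little time for the swelling and lysis that follow prolonged exposure. A time course might improve the signal, but identifying a band does not require catching its peak.

Suppose tubulin is even, the replicates agree, and an induced band disappears in the deletion. How could the assignment still be wrong? The best candidate is MpkC, a close relative with a similar mass and the same TGY activation motif. Size markers would hardly separate them. However, the deletion retains MpkC, so for that protein to masquerade as SakA, its signal would have to depend entirely on SakA while SakA itself went undetected by an antibody against its conserved motif. That is a strained explanation. A faint residual band in the deletion would be informative and would still allow the SakA-dependent signal to be assigned.

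Might handling activate the pathway? Harvesting can stress mycelium and raise the signal in untreated wild type. The matched DMSO samples would reveal that, and the identification would survive because it rests on the comparison between genotypes. The treated deletion also supplies a negative lysate however high the wild-type baseline turns out to be.

That leaves the bank, which could look good on the first blot and then deteriorate. Dephosphorylation, proteolysis and repeated thawing are the usual causes, and snap-freezing, both classes of inhibitor and single-use aliquots already address them. An extra afternoon would reveal nothing about stability over months. Three independent cultures also protect against banking one unrepresentative preparation.

Any preliminary experiment would largely repeat the blot you are about to run, using material that is easy to regrow. I would spend the afternoon on something else and carry out the procedure as written.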